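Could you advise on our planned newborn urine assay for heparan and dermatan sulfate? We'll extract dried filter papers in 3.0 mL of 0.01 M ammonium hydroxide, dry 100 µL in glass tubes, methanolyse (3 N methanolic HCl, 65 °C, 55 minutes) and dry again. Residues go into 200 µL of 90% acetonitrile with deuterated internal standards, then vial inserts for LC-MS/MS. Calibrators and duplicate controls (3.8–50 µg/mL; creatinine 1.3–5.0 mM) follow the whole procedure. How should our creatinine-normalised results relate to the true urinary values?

Your creatinine-normalised results should approximate the true urinary ratios within the calibrated range, with ordinary assay error of roughly 15–20% or less.

The polar methanolysis products could stick to glass or inserts in 90% acetonitrile, but to bias the result, that loss would have to escape both of your corrections. The deuterated standards are present from resuspension onwards and adsorb essentially as the analytes do, so transfer losses leave the peak-area ratios unchanged. Calibrators also meet the same tubes, solvent and inserts, and they account for reproducible losses before the standards are added, including incomplete extraction, methanolysis and redissolution. Adsorption might cost a little signal, but it should not appreciably shift the calculated concentrations.

Measuring creatinine in the same extract cancels differences in how much urine the paper held and adjusts for urine dilution. Divide each result in µg/mL by creatinine in mM and, with the duplicate controls within limits, report it as mg/mmol creatinine without a recovery correction.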